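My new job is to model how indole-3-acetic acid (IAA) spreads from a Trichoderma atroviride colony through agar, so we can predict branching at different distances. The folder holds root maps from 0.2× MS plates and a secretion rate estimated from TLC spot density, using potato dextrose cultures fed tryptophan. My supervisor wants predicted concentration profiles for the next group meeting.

Everything scales with the source term, and mine comes from a different medium. In dilute MS, secretion could be undetectable even with tryptophan, while roots branch anyway. A fitted gradient could look persuasive and describe nothing real.

First I need the strain grown in liquid plate medium beside broth: 48 hours, then 48 more in fresh medium with or without 10 mM tryptophan, including uninoculated and IAA-spiked controls. I will rerun the TLC on acidified ethyl acetate extracts, staining with van Urk and Salkowski reagents. Densitometry would count any co-migrating metabolite, so a spot qualifies only if it shares the standard's position and colour and grows with tryptophan. Its extract must also activate DR5::GUS seedlings after 24 hours, judged against solvent and IAA.

If MS passes, I will get a rate by mass spectrometry under plate conditions, since these tests are qualitative. If only broth passes, I will report that the source term is unsupported and propose analysing the co-culture agar, because roots might induce production that pure cultures miss.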